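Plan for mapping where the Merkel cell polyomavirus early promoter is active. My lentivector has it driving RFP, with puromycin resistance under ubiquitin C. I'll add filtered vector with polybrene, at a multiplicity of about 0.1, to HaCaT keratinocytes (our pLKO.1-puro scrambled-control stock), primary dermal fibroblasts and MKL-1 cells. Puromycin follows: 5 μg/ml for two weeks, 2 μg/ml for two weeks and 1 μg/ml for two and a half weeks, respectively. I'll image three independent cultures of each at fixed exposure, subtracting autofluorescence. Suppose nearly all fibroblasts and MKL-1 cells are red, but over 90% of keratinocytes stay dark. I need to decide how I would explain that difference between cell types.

I can only compare the red fractions if selection leaves each culture made up of cells carrying the reporter. At a multiplicity of 0.1, the transduced fraction is 1 − exp(−0.1), or about 9.5%, so roughly 90% of every culture starts without it. Puromycin is supposed to remove those cells and cancel any differences in delivery.

That should work for the fibroblasts and MKL-1 cells. But the HaCaT stock already carries pLKO.1-puro, so it is resistant before the reporter arrives. Could 5 μg/ml overcome that resistance? I doubt it, since cells stably expressing the resistance enzyme generally tolerate such doses, and any advantage from a second copy would be unreliable. The untransduced majority should keep growing. Even with a fully active promoter, I would expect about 90% dark cells, and more if HaCaT transduces less efficiently. That accounts for the whole observation.

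I also wonder whether weak expression could be hidden at a fixed exposure, given differences in cell shape and background. That could shift the apparent brightness or lose some dim cells, but it is minor beside nine cells in ten lacking the gene. Subtracting autofluorescence cannot fix that, and three cultures from the same stock would all repeat it.

I would therefore explain the difference as failed selection in already resistant keratinocytes, and draw no conclusion that the promoter is silent in them. A red minority approaching 10% would actually suggest that it works in most cells that received it. I would use parental, puromycin-sensitive HaCaT cells, confirming that a mock-transduced well dies completely, or switch the vector to another marker such as blasticidin resistance. A parallel vector with constitutive RFP, or qPCR for reporter copies, would confirm delivery. Only if cells shown to carry the reporter stayed dark would I attribute the difference to promoter activity.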